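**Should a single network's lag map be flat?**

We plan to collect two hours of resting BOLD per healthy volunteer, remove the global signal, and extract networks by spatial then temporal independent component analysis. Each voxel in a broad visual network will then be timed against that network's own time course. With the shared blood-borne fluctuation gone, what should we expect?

**Best answer**

Too little data is the usual worry with temporal decomposition, but two hours each is generous. The catch is that you are removing a source while keeping the channel through which every source is observed. Any delay belonging to the channel gets stamped on whatever remains.

Your network reaches the scanner through the same vessels as the global fluctuation. Expect a possible gradient, with primary cortex early and association or watershed cortex late, which could easily be misreported as a neural wave.

Resting lags most likely reflect how quickly local hemodynamics respond, more than when blood arrives. Even a synchronous trigger can generate them, and global signal removal can't be expected to flatten them. Not every lab finds this, so test it. Make a lag map against the gray matter mean before removal, center both maps, and correlate them over shared voxels, without aligning network offsets to the global map. A shared delay should give a positive, perhaps modest, correlation across volunteers. If so, subtract the global lags before interpreting any sequence.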